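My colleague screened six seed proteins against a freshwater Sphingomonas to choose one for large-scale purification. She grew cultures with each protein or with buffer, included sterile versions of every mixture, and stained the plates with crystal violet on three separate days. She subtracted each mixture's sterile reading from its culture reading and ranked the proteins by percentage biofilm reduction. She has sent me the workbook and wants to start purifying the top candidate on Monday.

Redo the ranking before purifying anything. A protein can stain sterile wells more heavily than cultures, so her subtraction may reward the strongest background and label it inhibition. Blank every culture against sterile medium with buffer, then compare treated and buffer cultures across the three days. Beside each result, list sterile protein minus sterile buffer as interference. A sterile reading clearly above its matching culture cannot be that culture's background. Advance a candidate whose cultures stain clearly less than the buffer cultures, and settle doubtful cases by microscopy.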